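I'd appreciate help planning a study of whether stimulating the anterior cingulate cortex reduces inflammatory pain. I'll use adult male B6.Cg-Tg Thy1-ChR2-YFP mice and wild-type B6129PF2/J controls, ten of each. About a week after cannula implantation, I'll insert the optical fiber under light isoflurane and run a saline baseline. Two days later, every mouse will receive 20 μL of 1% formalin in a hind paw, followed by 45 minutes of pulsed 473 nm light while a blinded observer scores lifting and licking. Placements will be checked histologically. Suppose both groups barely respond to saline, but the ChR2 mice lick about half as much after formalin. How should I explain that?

The tempting explanation is that cingulate stimulation suppresses inflammatory pain. However, the groups differ in ancestry as well as ChR2 expression. The transgenic line is backcrossed to C57BL/6, whereas B6129PF2/J mice carry a variable mixture of B6 and 129 alleles. Formalin licking depends strongly on strain, and differences of roughly twofold are plausible, enough to account for the entire result. The direction for these particular groups is uncertain, and the transgene could also contribute.

The saline baseline cannot resolve this, because two groups that barely respond can still differ greatly in formalin sensitivity. Illuminating both groups helps control for heating and visible light, but no mouse receives formalin without light, so an inherent difference would look just like analgesia.

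The result would therefore show only that illuminated ChR2 mice lick less than illuminated mice of another strain. Attributing it to stimulation requires a further test. Use transgenic mice and non-carrier littermates, each randomised to light or sham illumination, with identical surgery, anaesthesia and tethering. Give formalin once per mouse and score the early and late phases separately. A light-dependent reduction confined to carriers would support stimulation-induced suppression of pain behaviour, provided movement is unimpaired. A gap that persists without light would indicate a genetic difference.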